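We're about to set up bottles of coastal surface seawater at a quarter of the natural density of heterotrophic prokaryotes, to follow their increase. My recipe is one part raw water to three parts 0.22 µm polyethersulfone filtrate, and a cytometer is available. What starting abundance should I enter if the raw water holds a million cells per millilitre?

About a tenth of these prokaryotes, especially the small-celled groups, pass such filters, so your diluent adds cells. Passage varies with membrane material. Count stained filtrate, raw water and a cell-free blank at identical settings that detect dim cells, and calculate f = (filtrate − blank)/(raw − blank). Without counts, assume 0.12.

Your start is raw abundance × (0.25 + 0.75f). At f = 0.12, that is 340,000 cells per millilitre, well above the nominal 250,000. Plan on that figure, then count each bottle at time zero and enter the measured value.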